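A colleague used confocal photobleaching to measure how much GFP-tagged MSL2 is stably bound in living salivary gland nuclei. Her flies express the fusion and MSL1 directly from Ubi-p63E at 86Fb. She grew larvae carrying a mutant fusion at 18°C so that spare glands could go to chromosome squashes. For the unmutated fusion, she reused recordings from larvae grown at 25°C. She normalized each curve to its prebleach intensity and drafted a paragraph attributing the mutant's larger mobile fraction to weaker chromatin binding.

Recovery curves arise from a mixture of free and bound molecules, and the proportions depend on abundance as well as affinity. Once binding sites fill, additional protein joins the mobile pool. Normalizing to prebleach intensity hides the difference in brightness without removing this effect.

Here the mutant larvae may have had more protein. When co-expressed from Ubi-p63E at this site, MSL1 and MSL2 can accumulate to higher levels at 18°C, although GAL4/UAS would lead one to guess the opposite. The magnitude is uncertain, and tagged versions need checking.

She should record both genotypes again after rearing them at a single temperature with equal copy number, keeping the microscope stage temperature fixed too. To assess the old recordings, she should grow one genotype at both temperatures and blot glands of the imaged sex and stage for both partners against twofold dilutions. Dividing the loading-corrected signal at 18°C by that at 25°C, over independent rearings, estimates the dosage change. Her interpretation is supported only if the extra mobility persists under matched rearing, in nuclei of similar brightness.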